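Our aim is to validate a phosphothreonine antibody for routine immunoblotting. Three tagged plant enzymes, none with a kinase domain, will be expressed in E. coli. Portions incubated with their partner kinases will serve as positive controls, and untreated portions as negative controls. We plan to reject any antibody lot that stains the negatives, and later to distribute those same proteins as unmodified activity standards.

That rule could reject a good antibody for detecting real phosphate. The ubiquitin ligase SINA2 lacks a kinase domain but is recovered from E. coli with Ser/Thr phosphate that supports its activity. If host kinases are responsible, they could act on our enzymes too, so each negative control will be qualified first.

We will retain an untreated aliquot and incubate two others for two hours at 30 °C, one with lambda phosphatase and one with buffer alone. After removing the phosphatase, we will rephosphorylate part of the treated material with kinase and ATP, alongside a kinase-dead reaction. Equal amounts will be probed with the candidate antibody, an established phospho-Ser/Thr antibody and a tag antibody, and assayed for activity.

Staining that is lost with phosphatase and regained with kinase will count as phosphate-dependent recognition. Activity that follows the same course will count as supported by phosphorylation. Wherever phosphatase reduces either readout relative to buffer alone, the dephosphorylated protein will become our negative control and activity standard.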